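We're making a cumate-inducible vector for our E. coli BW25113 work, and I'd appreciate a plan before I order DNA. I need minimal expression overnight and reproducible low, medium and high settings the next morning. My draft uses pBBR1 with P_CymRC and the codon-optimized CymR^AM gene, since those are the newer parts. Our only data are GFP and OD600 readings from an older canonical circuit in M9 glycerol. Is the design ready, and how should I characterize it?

Edit two codons before ordering, so that residue 110 is serine and residue 171 is alanine. Keep everything else, including P_CymRC. The evolved S110G and A171V changes buy sensitivity at the cost of more overnight expression and less room between your low and high doses. Undoing both should give you a tighter circuit than either your draft or your old one.

That ranking hasn't been tested widely, so compare all three on pBBR1 in your medium. If it fails, swap residues both ways to see whether the protein is responsible.

Give each strain solvent alone or cumate from a few micromolar to about 200 µM, and more if output keeps climbing. Work out (fluorescence − blank fluorescence)/(OD600 − blank OD600), then compare leak, peak and tunable span separately.

Check overnight silence by western blot and then with an enzyme reporter in a strain lacking that enzyme, against an enzyme-free control. If leftover activity is troublesome, retest in single copy. For physiological work, add empty-circuit and circuit-free vectors, both with and without inducer.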